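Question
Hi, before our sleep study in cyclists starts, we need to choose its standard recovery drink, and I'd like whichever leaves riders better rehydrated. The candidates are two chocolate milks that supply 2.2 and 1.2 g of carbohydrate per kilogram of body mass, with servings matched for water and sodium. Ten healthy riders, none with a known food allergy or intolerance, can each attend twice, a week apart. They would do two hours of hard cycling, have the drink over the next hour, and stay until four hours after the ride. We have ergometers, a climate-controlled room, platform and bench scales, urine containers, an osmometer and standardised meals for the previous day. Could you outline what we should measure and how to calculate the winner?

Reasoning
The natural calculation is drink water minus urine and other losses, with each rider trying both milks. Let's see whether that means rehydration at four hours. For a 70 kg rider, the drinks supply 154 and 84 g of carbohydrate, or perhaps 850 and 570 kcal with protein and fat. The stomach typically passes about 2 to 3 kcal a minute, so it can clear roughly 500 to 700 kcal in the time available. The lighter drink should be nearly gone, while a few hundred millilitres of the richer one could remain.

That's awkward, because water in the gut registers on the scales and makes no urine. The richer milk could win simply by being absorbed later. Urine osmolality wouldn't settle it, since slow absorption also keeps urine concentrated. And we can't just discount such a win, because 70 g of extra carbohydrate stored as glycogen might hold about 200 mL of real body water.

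But must the water in the gut be absorbed at all? Hard cycling diverts blood from the intestine, and we're then giving it up to 154 g of carbohydrate in an hour. Any sugar that escapes absorption holds water in the bowel, and tolerating everyday milk doesn't rule that out. I'd expect more risk of loose stools with the richer drink, so a crossover wouldn't cancel the error. If three of ten riders each lost an extra 400 mL that way, mean retention would be overstated by 120 mL.

So I'd run a counterbalanced crossover with matched meals, workload and climate, weighing urine and every stool separately. Calculate retained water as drink water minus urine, stool water, and sweat and breathing losses during recovery. Estimate those last losses from nude mass change, allowing for everything consumed and passed. Take stool as 75% and then 90% water, with no bowel movement counting as zero. Absorbed water stored with glycogen rightly stays in the total.

Since fluid may remain in the gut at four hours, treat that figure as an upper bound and ask about later diarrhoea. Compare drinks within each rider, and name a winner only if its advantage survives both stool assumptions and isn't plausibly erased by later losses. Otherwise, call it unresolved.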